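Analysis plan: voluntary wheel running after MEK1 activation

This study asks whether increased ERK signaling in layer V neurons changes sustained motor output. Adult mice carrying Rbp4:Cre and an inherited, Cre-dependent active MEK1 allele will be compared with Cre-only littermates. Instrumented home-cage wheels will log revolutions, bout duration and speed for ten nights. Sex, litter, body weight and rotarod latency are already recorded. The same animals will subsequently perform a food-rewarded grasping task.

Mean nightly distance will be modeled by genotype and sex, with litter as a random effect. Any reduction will be reported as decreased voluntary activity that may be systemic. A direct cortical reading is unsafe because the driver also recombines in liver, which enlarges with active MEK1, and liver disease can lower activity on a wheel just as in an arena. Cre-only littermates leave the two explanations confounded.

Before recording, a few age-matched animals per genotype will be assessed for hepatic recombination and liver mass relative to body mass. Running will be presented beside rotarod results. Reduced running with preserved rotarod performance will be considered compatible with a hepatic contribution, although that link remains unproven. Attribution to layer V will require reproducing the effect through local cortical delivery of a Cre-dependent construct.

Food will be unrestricted during wheel recording. Because mild chronic restriction can be fatal in this cross, grasping will use only a piloted 2-4 hour fast before each daily 5-minute session in both groups. Condition will be scored daily, and illness will halt fasting and prompt veterinary review.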